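A body-illusion questionnaire is meant to tell you whether a rubber hand, brushed beside your visible real one, feels like yours. Use a left fake beside a right hand and ownership drops, yet people may still feel touch on both. Average those answers and you blur the effect. Any composite can fail this way when its pieces respond differently.

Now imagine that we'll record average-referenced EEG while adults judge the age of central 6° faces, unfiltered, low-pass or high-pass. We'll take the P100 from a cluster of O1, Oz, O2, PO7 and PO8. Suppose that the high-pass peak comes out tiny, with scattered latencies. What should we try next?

Think of each electrode as a questionnaire item. Here, though, some items can give the opposite answer. O1, Oz and O2 can all swing negative for high-pass faces, probably from an overlapping response to fine detail. You might blame noise, but extra trials won't undo cancellation, and dropping Oz alone won't either.

So unpack the cluster. Labs don't all agree, and you need to see your own polarities, site by site and condition by condition, because collapsing can disguise a reversal. Then remeasure everything at PO7 and PO8, once you've confirmed positive peaks there. Don't bet on which condition is earliest or largest. Give them all 60 to 140 ms, and push past 140 if any peak crowds the boundary.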